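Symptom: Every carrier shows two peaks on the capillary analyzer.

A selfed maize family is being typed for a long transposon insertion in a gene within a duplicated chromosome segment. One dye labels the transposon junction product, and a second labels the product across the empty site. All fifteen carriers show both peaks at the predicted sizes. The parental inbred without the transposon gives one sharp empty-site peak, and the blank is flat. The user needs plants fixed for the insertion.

Likely cause: The empty-site peak may come from the duplicate gene. An intact target outcompetes imperfect templates, so the inbred control looks clean. When both alleles contain the transposon, that competition disappears. Even capillary sizing cannot distinguish products of equal length.

Test: Repeat the empty-site reaction with unlabeled primers on the two-peak plants themselves, and sequence it. Compare the reads with both gene copies and the genomic part of the junction product. Target bases support one intact allele. Consistent paralog bases indicate a probable homozygote.

If the product is the paralog: Move the primers' 3' ends onto more distinguishing bases. Confirm that suspected homozygotes lose the peak while heterozygous siblings retain it, and include one homozygote in later runs.

If every product is the target: Fifteen carriers without a homozygote has a probability of (2/3)^15, about 0.2%, so suspect the insertion. Try amplifying both its junctions. A lethal deletion or rearrangement is possible, though this does not prove one. Prefer another allele, and do not assume Mendelian ratios.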